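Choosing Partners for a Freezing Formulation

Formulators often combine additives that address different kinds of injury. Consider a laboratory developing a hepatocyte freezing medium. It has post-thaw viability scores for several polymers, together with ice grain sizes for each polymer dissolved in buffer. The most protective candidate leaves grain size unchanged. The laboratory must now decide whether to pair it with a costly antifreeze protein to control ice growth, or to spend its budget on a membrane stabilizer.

This choice depends on whether the polymer already controls ice around hepatocytes. Buffer measurements cannot settle that, since inhibition may appear only with cells present. Before buying either partner, measure grain size in buffer and in washed hepatocytes at banking density, each with and without polymer. If the treated-to-untreated ratio with cells is clearly below both one and the buffer ratio, the protein may duplicate an existing activity. If both ratios are near one, ice control remains a gap. Cell-dependent inhibition is sparsely documented, so each formulation needs its own check.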